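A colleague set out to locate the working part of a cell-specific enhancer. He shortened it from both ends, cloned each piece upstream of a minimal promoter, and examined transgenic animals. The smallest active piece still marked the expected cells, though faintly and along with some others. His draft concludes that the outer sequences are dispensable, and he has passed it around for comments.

That conclusion needs another experiment. Removing flanks and replacing them create different spacing and junctions, and a core that is active alone can be completely silent between mutated ends. The faint, wider pattern suggests that his piece may be controlled differently from the intact enhancer. He should return to the shortest fully specific fragment and alter the left flank, the right flank and both, once by deletion and once by equal-length substitution. He should score target and other cells separately, alongside the intact fragment. Until then, he can claim only that the core has activity in isolation.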